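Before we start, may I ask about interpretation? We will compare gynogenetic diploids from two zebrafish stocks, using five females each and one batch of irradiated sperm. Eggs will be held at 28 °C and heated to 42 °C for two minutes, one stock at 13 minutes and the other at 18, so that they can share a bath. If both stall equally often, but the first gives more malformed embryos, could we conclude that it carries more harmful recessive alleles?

No. Your groups would receive the treatment at different points in development, with only its immediate success to show that they were treated alike. Equal success can conceal unequal injury, which then gets attributed to whatever else distinguishes the groups.

Here the first stock is heated while its pronuclei converge, when tolerance is poor, and the second near its most tolerant moment. You could get your predicted result from genetically identical stocks, and wrongly condemn the first.

Health after doubling depends on the stage heated, however well the stall rates match. The best stage lasts about two minutes, from the end of pronuclear fusion to prophase, at around 18 minutes. Why it is best is unknown. Stagger the fertilizations so that both stocks can be shocked then. First stain unshocked embryos from each, fixed every two minutes from 10 to 30, to check that fusion ends at the same time. Also shock normally fertilized siblings and score them at one day, which should reveal any stock difference in heat tolerance itself.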